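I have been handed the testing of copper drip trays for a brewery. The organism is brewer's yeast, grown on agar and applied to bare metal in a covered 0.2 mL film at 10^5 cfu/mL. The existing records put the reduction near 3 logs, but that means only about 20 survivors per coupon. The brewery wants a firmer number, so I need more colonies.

Survivors = density × volume × 10^(−R), where R is the log reduction, so 10^7 cfu/mL should give me 2,000 if R holds. I might expect the extra cells to mop up copper, but that reasoning can greatly overstate protection on metal, where E. coli's R seems nearly independent of density. Pre-culture and exposure time matter more, so I will change neither. Other labs' findings vary, and yeast may behave differently. I will therefore run three densities together from three independent cultures, with matched inert controls, and check the slope of R against log density and its confidence interval.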